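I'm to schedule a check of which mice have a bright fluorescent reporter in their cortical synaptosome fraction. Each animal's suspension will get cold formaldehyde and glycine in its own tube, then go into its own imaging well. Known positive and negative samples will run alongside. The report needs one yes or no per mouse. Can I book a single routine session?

Autofluorescence is the obvious worry, but the negative sample will show me that background. I also notice that I'm fixing free particles, and preservation can rearrange whatever is still mobile. Formaldehyde does clump suspended synaptosomes, probably through incomplete quenching, which inflates sizes and can create false pairs. For those measurements I'd use the crosslinker EGS and check for aggregates.

But clumping misleads only if the answer depends on telling particles apart. Mine is presence or absence per animal, and every clump will contain material from just one mouse. Sticking together can neither supply a reporter nor remove it.

I'll book one session, keep the formaldehyde and glycine, and score each well against the controls, clumps included.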